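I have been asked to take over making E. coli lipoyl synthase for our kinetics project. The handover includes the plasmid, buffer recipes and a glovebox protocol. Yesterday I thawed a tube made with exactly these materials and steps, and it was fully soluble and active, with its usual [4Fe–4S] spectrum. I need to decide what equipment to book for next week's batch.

The standard choice is the glovebox, whose weakness is that some proteins precipitate there. His-tagged mouse ISCA1 can, though it stays loaded in air and ISCA2 manages fine anaerobically. Facing that, I would try both atmospheres and look at spectra first, since bound clusters can be altered. I would let loaded, soluble yield decide only after a match, stay anaerobic after a mismatch, and independently identify any air-only cluster.

But yesterday's tube was soluble and active, and this enzyme's clusters are oxygen-sensitive. I'll book the box for purification and kinetics. Outcomes aren't uniform among labs, so I'll check my own batch too.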